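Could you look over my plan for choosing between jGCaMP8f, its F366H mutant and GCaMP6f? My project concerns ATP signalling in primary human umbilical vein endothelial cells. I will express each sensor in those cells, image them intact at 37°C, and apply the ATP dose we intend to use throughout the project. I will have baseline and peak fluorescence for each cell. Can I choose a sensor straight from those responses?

Yes. The trap in comparing these sensors arises with purified protein. Magnesium brightens calcium-free jGCaMP8f and cuts its range far more than that of F366H, so a buffer lacking it can understate the mutant's advantage. You are measuring in the intact cells you intend to study, where cellular magnesium is already present, and no correction is needed.

Keep the imaging settings alike, subtract background, and calculate (peak − baseline)/baseline for each cell. Compare across independent cultures, and take the sensor with the strongest reproducible ATP response at a workable brightness.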